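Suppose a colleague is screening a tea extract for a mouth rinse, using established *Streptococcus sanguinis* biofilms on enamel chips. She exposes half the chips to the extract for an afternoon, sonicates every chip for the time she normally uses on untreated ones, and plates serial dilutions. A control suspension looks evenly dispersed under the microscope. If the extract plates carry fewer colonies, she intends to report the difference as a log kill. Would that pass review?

It needs one more check, because she has looked only at a control. A treatment can change how firmly a biofilm holds together. Any clump that survives sonication grows as one colony, however many living cells it contains, so an extract that strengthened cohesion could earn a log kill without killing anything.

Caffeine and xylitol can make sucrose-grown biofilms of a laboratory *Streptococcus mutans* strain resist sonication within four hours. That does not establish the same response in *S. sanguinis* or with this extract, but it is a risk she can test cheaply. I would ask for the following.

1. Process about three extract-treated chips and three untreated chips with the present settings.
2. Examine all the suspensions for aggregates, and examine the chips for attached residue. Cells that stay on the enamel also go missing from the count.
3. If both groups show similarly little clumping and residue, keep the settings. Nothing more is needed for dispersal.
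4. If either group disperses poorly, try adding sonication in short increments, keeping the tubes cold. After each increment, image and plate a sample from every group. Longer sonication is only the first remedy to try, and it may injure cells before the clumps give way. Falling counts in an already dispersed group are a warning of that.
5. Find the shortest routine that breaks up the most resistant group without lowering viability, and apply it to all chips. Giving extra time only to the treated chips would make processing a second difference between the groups.

My recommendation is to accept the colony comparison once she has seen that the treated samples disperse as well as the controls. If she cannot achieve that without harming the cells, she should assess the extract with a readout that works on intact biofilms.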